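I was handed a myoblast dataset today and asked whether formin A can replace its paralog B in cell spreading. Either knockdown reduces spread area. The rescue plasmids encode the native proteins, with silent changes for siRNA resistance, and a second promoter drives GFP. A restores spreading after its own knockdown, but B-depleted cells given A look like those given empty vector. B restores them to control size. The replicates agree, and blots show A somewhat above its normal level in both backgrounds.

My answer will rest on a failed rescue, so I should be clear about which protein failed. If it were a fusion, I could not trust the negative result just because it rescued its own knockdown. A tag can spare enough function for a protein's usual work while preventing it from covering for a relative, and I would need to repeat the experiment untagged.

Here, though, GFP comes from its own promoter, and the silent changes leave the amino acids alone. Nothing is attached to A. That concern does not apply, and I have no new constructs to request.

The ordinary controls are also in place. A is adequately expressed and works in its own knockdown, and rescue by B shows that the defect is reversible and due to losing B.

I'll plot spread area by independent experiment, compare each rescue with empty vector and control cells, and write: "A did not substitute for B in myoblast spreading at the expression level tested, supporting a B-specific function." I'll keep the claim to that direction and readout.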